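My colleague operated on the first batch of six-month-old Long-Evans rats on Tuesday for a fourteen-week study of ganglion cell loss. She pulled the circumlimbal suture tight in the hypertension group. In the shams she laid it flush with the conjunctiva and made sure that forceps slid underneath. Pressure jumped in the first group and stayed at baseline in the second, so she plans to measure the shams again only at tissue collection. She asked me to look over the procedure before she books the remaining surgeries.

The sham fit has to change, because she has used the fit that produces gradual hypertension. A flush loop admits forceps and gives a normal early reading, yet it appears to tighten later. Perhaps half of such eyes, or more, can climb from about 10 mmHg to 20 or above in three to five weeks. They then lose ganglion cells, narrowing the difference she wants to measure. Mature rats are susceptible too. I recommended the following procedure.

1. Thread 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus. Close it with a slipknot and three simple throws.
2. Leave each sham so loose that gaps show between the exposed nylon and the conjunctiva. Look again after the last throw, and redo the loop if it lies flat. This is the most important step.
3. Since no gap size is established, photograph pilot eyes, track them for five weeks or longer, and copy those whose pressure holds steady.
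4. For immediate hypertension, keep tightening until forceps no longer pass easily.
5. Take a reading at two minutes. Expect roughly 45 mmHg with tight loops, but do not treat a normal value as approval of a sham.
6. Measure every group weekly through week fourteen, awake and at one time of day.
7. Write down the acceptance rule now, such as at least 80% of sham readings below 20 mmHg. Check it against baseline pressures, plot each eye, and report exclusions.
8. Budget for losing roughly a quarter of even the loose shams. Count by animal, since fellow eyes tend to behave alike.

These proportions rest on thin evidence, so her pilot should guide the final numbers. Tuesday's shams should be replaced. If she tests vision, she should compare against shams as well as baseline, because even a loose suture can reduce acuity.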